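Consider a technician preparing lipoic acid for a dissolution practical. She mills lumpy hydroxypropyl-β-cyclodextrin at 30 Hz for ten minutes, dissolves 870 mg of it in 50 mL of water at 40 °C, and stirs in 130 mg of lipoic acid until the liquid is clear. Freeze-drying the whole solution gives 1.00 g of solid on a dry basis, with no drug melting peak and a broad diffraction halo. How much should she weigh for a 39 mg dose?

Notice the order of operations: the milling was over before the lipoic acid was added. Only the cyclodextrin met the balls.

That matters because a low-melting, fragile drug inside a mill experiences heat and shear at each impact, even with a cooled jar. A sizeable part can be lost while the thermal and diffraction results continue to look excellent. With a powder made that way, you would have to measure intact drug before trusting either the characterization or the dose.

Our technician's drug has experienced only warm water and freeze-drying. She also dried the entire solution, so she discarded no drug on a filter. There is no milling loss to allow for, and she can do the ordinary calculation.

The loading is 130 divided by 1,000, or 13%. Dividing 39 mg by 0.13 gives 300 mg of dry powder. She can read the halo and missing melting peak as evidence of an amorphous solid, although they do not prove inclusion. With the routine content check any new batch receives, she goes ahead with the practical.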